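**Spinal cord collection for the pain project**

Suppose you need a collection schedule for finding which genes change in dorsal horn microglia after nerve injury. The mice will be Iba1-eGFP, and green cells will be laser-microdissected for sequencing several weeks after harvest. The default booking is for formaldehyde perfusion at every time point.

These profiles come from cells recognised by fluorescence in dehydrated sections.

1. Omit fixative in one trial mouse, since fixation usually impairs RNA recovery.
2. Perfuse RNase-free phosphate-buffered saline followed by 20% sucrose, immerse overnight in 30%, and freeze in −40 °C isopentane. Untreated frozen tissue often looks faint, whereas bright CX3CR1-eGFP cortex prepared this way gives recognisable microglia and RNA integrity (RIN) above 8.
3. Check visibility and RIN after ethanol, xylene and drying, as Iba1-eGFP cord might differ.
4. Given distinct cells and a RIN around 8 or higher, book every harvest unfixed.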